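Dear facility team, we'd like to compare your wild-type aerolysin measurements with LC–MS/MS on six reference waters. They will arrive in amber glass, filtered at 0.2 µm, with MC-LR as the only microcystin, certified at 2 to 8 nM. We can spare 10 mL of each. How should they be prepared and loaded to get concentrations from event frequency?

Dear colleagues, debris breaking the bilayer is the usual fear, but your filtration covers that. We also ask whether a somewhat hydrophobic analyte, read at just one strength, could be past the peak of its response. Soapy compounds can under-report their binding to bacterial lipids in that way, probably by forming clusters that dim the fluorescent probe.

This takes surplus material. Aerolysin captures microcystins efficiently and releases them slowly, so a surplus gives two-level blockades that often stick. Hence we use about 50 nM MC-LR, or at most 25 nM MC-LY or MC-LW at 160 mV. Your strongest sample is only 8 nM MC-LR, so there is no surplus.

Run them without prior dilution. Dissolve solid KCl to 4 M, adjust to pH 7.5, and record at 100 mV against 4 M KCl. We'll fit the inter-event times and compare frequencies with blanks and identically prepared MC-LR standards.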